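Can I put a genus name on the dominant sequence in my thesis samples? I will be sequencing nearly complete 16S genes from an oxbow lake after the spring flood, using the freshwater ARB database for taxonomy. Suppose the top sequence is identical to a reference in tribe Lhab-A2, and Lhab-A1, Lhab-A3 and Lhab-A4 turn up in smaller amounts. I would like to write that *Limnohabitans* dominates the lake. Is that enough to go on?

Assignments like these come from a classifier finding the closest reference and handing your sequence whatever group name the curators gave it. You can infer a genus from that only if the group lies within one genus.

Lhab-A2 doesn't, in the one database version where this is known. Part of it is LimD, which belongs to *Limnohabitans*, and part is GKS16, a relative of *Polaromonas*. An identical hit still leaves you with a name covering both. For now, your sequence is "Comamonadaceae, tribe Lhab-A2".

Your claim depends on the genus, and a workable way to pursue it is to see where the sequence itself falls.

Begin by assembling the Lhab-A2 references plus named representatives of *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. The neighbours matter because an omitted genus can never show up as the closest relative. Make sure you have clones FukuN55 and PIB-25, which flag LimD, a lineage defined solely by environmental sequences, and clones GKS16 and JEG.e1, which flag GKS16.

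Then put your sequences in the same file and realign the whole set with a program such as MAFFT, rather than trusting ARB's built-in aligner. Bootstrapping an existing alignment is no substitute, as it doesn't test that alignment.

To check, make one bootstrapped tree and see which pair of marker clones your sequence joins. Treat poor support as undecided.

Finally, inspect the R-BT065 and Rho-BAL47 probe sites if they are covered. Finding both targets corroborates LimD, and finding neither corroborates GKS16. Lacking just R-BT065 doesn't exclude the genus, because LimA lacks it as well.

Count your Lhab-A1 and Lhab-A3 as *Limnohabitans*, and keep the unresolved Lhab-A4 outside that total, under family and tribe. If the top sequence joins LimD with good support, call it *Limnohabitans*. Otherwise, write that the dominant sequence belongs to Comamonadaceae, tribe Lhab-A2.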